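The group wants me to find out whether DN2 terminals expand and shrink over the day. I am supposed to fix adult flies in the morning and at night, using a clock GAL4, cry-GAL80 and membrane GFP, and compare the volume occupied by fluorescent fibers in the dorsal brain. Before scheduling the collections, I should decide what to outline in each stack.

My outline must contain only DN2 fibers. In some adult driver backgrounds, or one at the least, cry-GAL80 leaves s-LNvs and DN1as labeled. The s-LNv terminals remodel daily, so I could mistake their rhythm for a DN2 rhythm.

I will first compare PER- and PDF-counterstained brains with and without GAL80, using identical settings and a bright, non-stochastic reporter. Each parent-driver group stays suspect until its cell bodies prove unlabeled. If any unwanted group persists, even faintly, I will treat those outlines as provisional and run the time course with an independent, narrower DN2 driver.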